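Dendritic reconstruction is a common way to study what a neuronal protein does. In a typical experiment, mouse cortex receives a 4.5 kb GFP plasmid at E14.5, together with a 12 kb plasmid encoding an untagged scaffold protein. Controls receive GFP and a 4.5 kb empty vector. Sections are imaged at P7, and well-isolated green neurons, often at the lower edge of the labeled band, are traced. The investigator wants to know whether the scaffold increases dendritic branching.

The comparison is valid only if the traced neurons express the scaffold, and those at the lower edge are the least likely to do so. A large plasmid is biased toward later-born, superficial neurons, whereas a small one also marks earlier-born, deeper neurons. Tracing this fringe can hide a real effect. Reasoning from dilution makes matters worse, since it wrongly places the scarcer, larger plasmid in the deepest cells.

The probable cause is electrophoretic mobility. Compact DNA travels far enough to enter cells moving away from the ventricle, while bulky DNA stays near the progenitors of the outermost neurons.

The principal remedy is to equalize mobility. Lengthen the GFP plasmid and the empty vector to about 12 kb with inert DNA, reserving mismatched lengths for deliberate labeling of successive cohorts. Inspect each preparation uncut on a gel for comparable supercoiling, and handle it cold.

Next, pilot the design with a fluorescently tagged scaffold. Use equimolar amounts by scaling mass to length, for example 1.5 µg/µL each for equal lengths, and stay at or below about 4 µg/µL overall. Adjusting concentration alone will not rescue the original pair.

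Record the distance from pia to soma for both labels and compare their means inside each brain, because embryo age and field strength vary. A matched pair should co-express with no displacement. Exchange the fluorophores to test whether any deep, single-colored cells merely reflect faint signal.

Finally, trace neurons from comparable positions in the labeled band and compare branching with the animal as the replicate. For existing sections, stain for the scaffold before choosing cells.

Mismatched plasmids typically give overlapping bands offset by some tens of micrometers. Supporting data are sparse, especially for supercoiling, and the offset for a particular pair must be measured.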